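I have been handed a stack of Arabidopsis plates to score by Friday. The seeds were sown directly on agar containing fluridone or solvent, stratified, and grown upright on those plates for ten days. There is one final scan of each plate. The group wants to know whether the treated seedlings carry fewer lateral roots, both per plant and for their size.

Do I need to split these roots? That matters when seedlings are moved onto fluridone partway through growth. The root they already have gains laterals, later growth makes fewer, and a total can hide both changes. But these seeds germinated on the drug, so no stretch of root grew before treatment and there is no boundary to score around. Ordinary scoring will do. I will count emerged laterals, measure primary root length, and divide each count by the distance from the root–shoot junction to the youngest emerged lateral. Then I will compare with solvent, listing unbranched plants as zero counts.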